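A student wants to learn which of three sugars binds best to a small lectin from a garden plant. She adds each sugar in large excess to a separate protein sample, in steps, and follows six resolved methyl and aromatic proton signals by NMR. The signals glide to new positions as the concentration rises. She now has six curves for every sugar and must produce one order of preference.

1. Why shouldn't she fit just one signal, or average six constants?

Probe choice can reverse the order, and averages absorb extreme values from small or barely curved shifts.

2. What should she calculate?

She should inspect individual fits, then fit one Kd across each sugar's curves and rank those values, showing the spread among protons. Large, saturating shifts that conflict require separate apparent constants.

3. When can she name a winner?

She can do so when its lead exceeds the uncertainty and persists whichever proton is left out. An important ranking also deserves independent confirmation.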